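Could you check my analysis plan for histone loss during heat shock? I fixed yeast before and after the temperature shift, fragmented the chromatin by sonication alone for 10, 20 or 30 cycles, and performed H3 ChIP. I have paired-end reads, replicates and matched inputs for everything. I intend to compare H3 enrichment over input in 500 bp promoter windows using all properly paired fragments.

Your fragments arise from mechanical shearing, after which the antibody recovers DNA cross-linked to H3. Separate analysis of fragments under 140 bp is needed in MNase titrations, where even light digestion cuts fragile nucleosomes internally and makes occupied promoters look depleted. You used sonication alone, so that enzymatic loss cannot occur, and short inserts are no marker of fragility.

Proceed as planned. Normalize for library size, calculate log2(ChIP/input) in each window, and compare conditions at matched cycle numbers across replicates. Report decreases as relative H3 loss at the resolution of your windows.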